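An epithelial sheet can pass every leak test while carrying unpolarised cells on its back. From my reading, those passengers can take up a reporter applied from above, and flow cytometry then scores them as successful delivery to the sheet.

Purified virus shells have a similar problem. Host RNA can survive nuclease and settle in the same gradient band without being packaged, yet be listed as cargo. Neither method distinguishes contents from company.

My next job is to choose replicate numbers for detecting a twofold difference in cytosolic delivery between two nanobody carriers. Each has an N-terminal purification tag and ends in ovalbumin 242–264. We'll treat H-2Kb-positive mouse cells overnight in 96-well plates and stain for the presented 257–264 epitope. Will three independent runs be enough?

Before calculating power, I need to know whether undelivered material can score, because it would be added to both totals. Fusion in the medium could be my passenger cell or stray RNA. Antibody fusions that stop at a human pp65 epitope's last residue load surface MHC-I without entering, and mine stop at the equivalent place. That is only grounds for suspicion in mouse cells, but a shared background could shrink a twofold difference to almost nothing. Replication wouldn't remove the bias.

Unlike the passenger cells, these complexes can't be excluded by position, so construct design comes first. I'll add native downstream tails of 7, 13 and 16 residues, which should block surface loading while remaining long enough to process. Those lengths are borrowed from pp65 and need testing. I'll compare them with the original near 4 µM, for 3 hours at 4 °C and separately for 18 hours at 37 °C. Then I'll take the strongest warm-only construct and set replicate numbers from its variance.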